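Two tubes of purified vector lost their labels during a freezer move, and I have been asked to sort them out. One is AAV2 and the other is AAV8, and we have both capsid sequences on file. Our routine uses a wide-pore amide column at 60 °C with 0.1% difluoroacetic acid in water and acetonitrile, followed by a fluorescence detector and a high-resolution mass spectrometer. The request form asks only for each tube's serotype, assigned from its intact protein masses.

AAV2 on a hot amide-HILIC column makes me stop and check what is being reported. Heat causes trouble when fluorescence areas are turned into copy numbers, because VP1 overlaps VP2 and the detector cannot tell whose signal is whose. For that job I would work near 25 °C. This request rests on masses alone. VP1 and VP2 keep their distinct masses even when they elute together, so I will use the routine at 60 °C and benefit from the shorter run.

First I will give the tubes temporary codes and calculate the expected VP1, VP2 and VP3 masses for each serotype. I need to allow for the usual N-terminal processing, including loss of the initial methionine and acetylation where they apply.

Then I will confirm the spectrometer's calibration, equilibrate the column and inject a blank. Each sample will run on our normal gradient, with another blank between them so that carryover cannot make the second tube look like a mixture.

For each injection, I will combine the spectra across the protein peaks and deconvolute over a range wide enough to include all three proteins. Where VP1 and VP2 share part of a peak, I should simply obtain two masses from that region.

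Next I will compare the observed masses with both predicted sets, using our established tolerance. VP3 should give the strongest signal, and I want VP1 and VP2 to support the same assignment. I will consider common modifications, such as oxidation or phosphorylation, before treating a small satellite mass as a different protein. A tube matching neither set, or both, will be held for investigation.

Finally I will record the expected and observed masses, name the serotypes and relabel the tubes. No cooler rerun is needed to sign this off.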